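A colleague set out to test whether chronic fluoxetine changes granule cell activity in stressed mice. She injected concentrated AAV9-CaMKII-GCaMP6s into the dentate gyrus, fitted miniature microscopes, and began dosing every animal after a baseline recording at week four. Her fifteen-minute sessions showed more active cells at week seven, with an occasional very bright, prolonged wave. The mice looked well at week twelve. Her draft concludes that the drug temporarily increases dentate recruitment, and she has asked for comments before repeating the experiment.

Choosing the most sensitive indicator and comparing each mouse with its baseline is routine, but here the indicator could have produced the result. Strong viral GCaMP6s or jGCaMP8s expression raises granule cell excitability and can cause generalized seizures. These typically peak six to eight weeks after injection and then fade, which matches her supposed drug effect. Healthy mice at week twelve do not exclude them.

She should search her movies for huge events with a slow build-up, rapid rise, long plateau and decline, then report affected animals and analyze them separately. Brief sessions cannot clear the others.

Most importantly, the repeat should use GCaMP6f, which seldom causes seizures under comparable delivery. Losing some small transients is the lesser cost. She should pilot dilutions for twelve weeks with the implant and choose the lowest that gives usable signals. Evidence for GCaMP6f's safety is limited, so pilot animals and GFP controls need 24–48 hours of EEG, EMG and video weekly. Finally, she needs vehicle-treated mice imaged at identical times after injection before attributing any change to fluoxetine.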